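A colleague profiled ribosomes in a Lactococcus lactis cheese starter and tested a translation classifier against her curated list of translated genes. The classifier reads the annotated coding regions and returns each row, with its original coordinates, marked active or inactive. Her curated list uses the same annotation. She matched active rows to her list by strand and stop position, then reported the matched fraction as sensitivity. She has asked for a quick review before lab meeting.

A short in-frame fragment shares its gene's stop codon. Stop matching therefore overstates recovery when a caller chooses its own starts and reports pieces of bacterial genes, as Ribo-TISH often does. Such output needs a reciprocal overlap requirement, typically 70%.

Her classifier, however, returns whole annotated coding regions, and her labels have those same coordinates. It cannot produce a fragment, so each stop match already identifies a complete gene. Her sensitivity calculation is sound, and she can present it as it stands.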